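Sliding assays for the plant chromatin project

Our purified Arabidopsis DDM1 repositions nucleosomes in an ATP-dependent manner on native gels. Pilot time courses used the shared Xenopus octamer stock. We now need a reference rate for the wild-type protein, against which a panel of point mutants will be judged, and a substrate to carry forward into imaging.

1. Begin by making a small batch of nucleosomes entirely from Arabidopsis histones. This matters most, because a working pilot can conceal a poor substrate. Foreign histones can slow yeast INO80 dozens of times and obscure its nucleotide response while its regulation looks normal. Whether DDM1 behaves similarly has to be measured.
2. Run plant and frog nucleosomes side by side on the same DNA, so that only the histones differ. Start with 40 nM enzyme and 10 nM nucleosomes, and verify saturation.
3. Cool both reactions or lower their ATP if either ends too quickly, since plateaus reveal no rate.
4. Fit y = p + (y0 − p)exp(−kt) to the repositioned fraction. This separates the rate constant k from the baseline y0 and endpoint p.
5. Where rates disagree, exchange histones separately and check that the fold changes multiply to the overall difference. This identifies which ones matter.
6. Use plant histones for the mutants and for imaging. Allow a frog substitute only after it performs like the all-plant batch.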